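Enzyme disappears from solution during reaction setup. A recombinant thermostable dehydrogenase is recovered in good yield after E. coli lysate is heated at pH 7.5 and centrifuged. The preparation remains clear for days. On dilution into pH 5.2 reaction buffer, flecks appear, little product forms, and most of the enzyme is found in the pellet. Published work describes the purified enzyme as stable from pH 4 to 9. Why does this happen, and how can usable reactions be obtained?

The heat step is the likeliest problem, because enzyme that survives heating at pH 7.5 can still precipitate in acid. Heating leaves nucleic acids and some host proteins in solution. Near pH 5, many of those proteins become insoluble, and nucleic acids can bind the increasingly positive enzyme. Heat may also subtly damage the enzyme, though which effect matters is uncertain. The published stability applies to purified protein.

Purify a fresh batch without heating, by anion exchange or, if tagged, Ni-NTA with a 0.5 to 1 M NaCl wash. Elute and store near pH 7.5, and acidify only when assembling reactions.

To check, dilute both preparations into reaction buffer alone, with and without 0.3 M NaCl. Hold at assay concentration and temperature for the reaction time, then spin and run both fractions on a gel.

- If the unheated enzyme stays soluble, confirm turnover and use it. In the heated batch, an A260 above A280 and rescue by salt point to nucleic acids. Nuclease and magnesium followed by the column may salvage it, but retest.
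- If the unheated enzyme also precipitates, it may be near its isoelectric point, since published stability often means only activity recovered after incubation. Use less enzyme, add 0.2 to 0.3 M salt, or shift the pH by half a unit.
- If salt makes no difference and precipitation depends on the buffer, swap it, for example from citrate to acetate.

Simply acidifying and spinning would discard your enzyme too. Assay the resuspended pellet at pH 7.5, as it may be recoverable. Meanwhile, run reactions at the lowest pH that stays clear, trying 6 to 6.5 first.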